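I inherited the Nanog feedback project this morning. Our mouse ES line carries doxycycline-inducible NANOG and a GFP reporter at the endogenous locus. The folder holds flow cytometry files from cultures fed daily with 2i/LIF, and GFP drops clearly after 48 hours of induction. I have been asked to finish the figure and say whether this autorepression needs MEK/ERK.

My first instinct is to write "independent", but was ERK actually off? With CHIR99021 present, phospho-ERK returns around eight hours after feeding despite 1 µM PD0325901, even without doxycycline. These cells may have been signalling for most of each day.

What I really need is PD alone in serum/LIF, where suppression should last between feeds. I'll set up serum/LIF with no inhibitor, 1 µM PD, 3 µM CHIR and both, carry our usual medium alongside, and adapt everything for two passages.

Labs disagree about the rebound, so I'd better see it myself. I'll blot phospho-ERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after each feed, with PD and 2i sharing a membrane.

Baselines will shift, so every medium gets its own uninduced partner. Repression is 1 − (induced/uninduced), from background-subtracted GFP medians in three biological replicates. I must also check NANOG induction, since weak induction would mimic lost feedback.

If repression vanishes with PD but remains where phospho-ERK returns, I'll call it dependent and cross-check with 2 µM SU5402 without CHIR.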